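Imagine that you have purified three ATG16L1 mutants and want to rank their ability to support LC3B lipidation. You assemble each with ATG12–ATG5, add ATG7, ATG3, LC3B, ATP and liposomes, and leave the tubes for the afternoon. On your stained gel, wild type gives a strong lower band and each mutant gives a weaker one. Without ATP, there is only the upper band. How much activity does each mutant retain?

You cannot tell yet, and the answer could be none. Think about the first enzyme. ATG7 attaches AMP to LC3B, and that soluble intermediate can land just where lipidated LC3B does. Withholding ATP removes both. Withholding ATG3 leaves only the intermediate, so add that control, plus one without liposomes. Don't simply subtract it, though, because a working ligase may drain the intermediate away.

Instead, let the membranes sort the two forms. Start with precleared proteins, and spin the finished reactions, free of detergent, for half an hour at about 180,000 × g. Take off all the liquid immediately. Match the pellet and supernatant volumes, and load the same amount of each.

Now measure within the linear range. Divide the pellet's lower band by every LC3B band across the pair, and multiply by one hundred. That is your percentage lipidated. Check the control pellets for sticking and a lipid tracer for recovery.

How wrong was the first gel? There is no universal figure. Your supernatant's lower band, as a share of all LC3B, tells you.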